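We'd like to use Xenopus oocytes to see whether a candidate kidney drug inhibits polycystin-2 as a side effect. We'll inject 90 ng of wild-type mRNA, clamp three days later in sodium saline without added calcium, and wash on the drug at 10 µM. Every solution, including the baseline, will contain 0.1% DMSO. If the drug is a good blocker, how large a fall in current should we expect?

Many would first query the solvent, but it stays constant throughout your recording. I'm more concerned that you are applying a stock waiting time to a protein with its own pace. Whatever has not developed by then gets entered as missing altogether. The channel activator Yoda1 illustrates this: it dehydrates red cells in minutes in saline but over hours in culture medium, probably because of lower calcium, so sampling at the saline time makes it seem inert.

In your case, the late arrival is the current that the drug is supposed to block. Expect little or no fall, and any that you see will reflect background conductances. You could clear a potent inhibitor as harmless to the channel.

Wild-type polycystin-2 at 90 ng is electrically undetectable on days 3–5 and becomes measurable by day 7, perhaps as it collects at the surface. The active F604P mutant wouldn't settle your question, because its gating differs and it can even respond to polycystin-1 in the opposite direction. Keep your dose, inject extra cells and record on day 7. Confirm that current exceeds that of same-age water-injected oocytes and is suppressed by 1:1 dominant-negative D643K, then test the drug on both expressing and control cells.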